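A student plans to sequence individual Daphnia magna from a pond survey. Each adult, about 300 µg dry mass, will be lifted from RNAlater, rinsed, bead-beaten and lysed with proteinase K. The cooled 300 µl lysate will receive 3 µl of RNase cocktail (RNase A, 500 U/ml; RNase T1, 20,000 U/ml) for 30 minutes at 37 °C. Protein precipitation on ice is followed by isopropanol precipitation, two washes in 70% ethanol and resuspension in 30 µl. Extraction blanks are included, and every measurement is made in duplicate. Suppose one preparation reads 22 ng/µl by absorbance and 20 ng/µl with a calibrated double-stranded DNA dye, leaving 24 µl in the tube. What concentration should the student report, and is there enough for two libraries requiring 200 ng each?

The telling detail is how closely the two readings agree. Absorbance at 260 nm counts RNA as well as DNA, whereas the dye responds mainly to double-stranded DNA. A whole Daphnia contains considerably more RNA than DNA, so we might wonder whether some survived digestion and came down in the isopropanol. If much had, absorbance would read well above the dye, perhaps severalfold. Here the gap is only 2 ng/µl, or 10%, which is ordinary disagreement between these methods. Even if all of it were RNA, it would barely affect the dye reading, so the RNase treatment has done enough.

The student should report **20 ng/µl of double-stranded DNA**, measured by fluorescence. The remaining 24 µl contains 20 × 24 = **480 ng**, which is enough for both libraries. Each takes 10 µl to supply its 200 ng, leaving 4 µl, or 80 ng, to spare.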